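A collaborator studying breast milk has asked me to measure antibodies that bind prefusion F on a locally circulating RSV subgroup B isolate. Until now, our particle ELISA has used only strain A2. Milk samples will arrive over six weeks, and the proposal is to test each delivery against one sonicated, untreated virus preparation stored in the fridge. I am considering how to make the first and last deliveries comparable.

A single refrigerated batch could make later milk look weaker simply because its target has disappeared. On A2, prefusion F can be scarce after sonication and is nearly gone after three days at 4 °C. This isolate may retain more, so I must measure its decay.

I will first confirm that my prefusion-specific and total F detectors recognize subgroup B and that the capture antibody blocks neither. Against a stabilized standard, each concentration equals the standard concentration at a linear-range absorbance times the sample dilution factor at that absorbance. Prefusion divided by total gives my ratio.

I will use that ratio to time a cold harvest without sonication, starting near 60 hours. Unfixed particles get used that day. The remainder gets fixed immediately, since refolding is irreversible, using a formaldehyde series around 0.016–0.18% for 12–24 hours at room temperature. I will choose the middle of the window preserving both ratio and total F, dialyze into 550 mM sodium chloride, and freeze at −80 °C. I will verify inactivation separately and track fixed and untreated aliquots for all six weeks.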